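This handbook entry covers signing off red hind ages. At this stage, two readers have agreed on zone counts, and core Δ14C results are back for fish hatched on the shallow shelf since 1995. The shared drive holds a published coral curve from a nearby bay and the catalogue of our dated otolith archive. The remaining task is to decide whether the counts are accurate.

1. Measure Δ14C in 25 to 30 archived adult otolith edges across sites and three decades, because these show what local fish recorded.
2. Regress the values on formation midpoints and compare the coral's slope and level. Neither a tight fit nor nearby runoff reveals which way it is offset.
3. Divide coral minus otolith Δ14C by the absolute annual decline. A positive result approximates the years missing from ages that match the coral.
4. Sign off against the otolith line, because correctly aged cores will plot below a high coral.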